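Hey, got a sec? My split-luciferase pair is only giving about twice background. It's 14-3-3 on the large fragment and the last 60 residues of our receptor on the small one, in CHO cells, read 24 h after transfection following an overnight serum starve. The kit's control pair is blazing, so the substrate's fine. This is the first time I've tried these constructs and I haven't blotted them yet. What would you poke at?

My first bet is that the tail isn't phosphorylated. 14-3-3 usually needs that, and an overnight starve quiets many of the relevant kinases. Compare starved and unstarved wells, then read for 30 minutes after adding 10% serum or a suitable activator, such as 10 µM forskolin for a PKA site. Calyculin A at 50 nM for 15 minutes is handy if you don't know the kinase.

Next I'd suspect expression, since a 60-residue tail on a tiny tag can be degraded quickly. Check both fusions, bearing in mind that the small one can run through a blot membrane. If it's scarce, fuse it to a fluorescent protein for stability.

Third is geometry. If the motif sits at the receptor's extreme C terminus, it probably needs that end free, so put the fragment on the N terminus. Otherwise, try both ends of each partner.

I'd do the stimulation plate first and save parallel wells for the blot. Include a serine-to-alanine tail if you have one, because even twofold can be real if the mutant loses it. A 14-3-3 pair carrying both fragments should dimerize, making it a better positive control than the kit's.

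If both express and nothing helps, try a membrane-anchored tail or the full-length receptor, since the kinase may only find it there.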